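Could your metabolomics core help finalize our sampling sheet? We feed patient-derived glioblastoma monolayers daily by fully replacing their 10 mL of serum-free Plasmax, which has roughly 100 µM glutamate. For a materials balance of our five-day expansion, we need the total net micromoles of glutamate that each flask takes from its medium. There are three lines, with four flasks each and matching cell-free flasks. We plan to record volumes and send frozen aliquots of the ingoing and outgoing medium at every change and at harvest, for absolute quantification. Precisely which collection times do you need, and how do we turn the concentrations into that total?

The quantity wanted is a net amount, so each feeding interval needs only the glutamate put in and the glutamate taken out. Cell growth or depletion of the medium could make uptake uneven within a day. That would matter for estimating a rate, but it does not alter the difference between the endpoints.

Glioblastoma cells can also export glutamate in exchange for cystine, which Plasmax contains. Simultaneous release would obscure gross uptake, but it properly belongs in a net balance, so no tracer is needed. A negative result would simply mean net release. Evaporation is handled by the recorded volumes, while the cell-free flasks estimate chemical formation or loss. Without serum, background enzyme activity should be small.

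The planned sampling is therefore very likely to be sufficient. Ingoing medium is needed at 0, 24, 48, 72 and 96 hours, and outgoing medium at 24, 48, 72, 96 and 120 hours, with the last sample taken before any harvest wash. Time zero is the first addition of medium in the expansion. Samples should coincide with the actual changes, which need not be exactly 24 hours apart, and cell-free flasks follow the same schedule.

For each interval, multiply the ingoing concentration by the volume added, then subtract the outgoing concentration multiplied by the whole volume removed, including the aliquot. Micromolar times milliliters, divided by 1,000, gives micromoles. For illustration, 10 mL at 100 µM going in and 9.8 mL at 60 µM coming out gives 0.412 µmol. Subtract the mean difference calculated the same way for the matching cell-free flasks, then add the five corrected values, keeping their signs. This gives one total per flask and four replicates per line.

The sheet can go ahead as planned, with no intermediate collections.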